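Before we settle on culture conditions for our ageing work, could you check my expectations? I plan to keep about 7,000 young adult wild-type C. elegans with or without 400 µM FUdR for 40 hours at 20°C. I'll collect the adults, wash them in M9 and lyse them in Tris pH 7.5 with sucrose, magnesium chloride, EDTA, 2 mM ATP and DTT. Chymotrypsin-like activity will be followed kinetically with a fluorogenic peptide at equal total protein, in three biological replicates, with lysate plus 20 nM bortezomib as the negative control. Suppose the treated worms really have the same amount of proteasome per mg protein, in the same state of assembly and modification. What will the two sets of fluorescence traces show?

The signal begins with proteasomes in the worms, passes through extraction and protein normalisation, and ends as fluorophore released from the peptide. Different traces would require one of these steps to treat the two groups differently.

At collection, untreated adults carry developing embryos and are accompanied by larvae, while FUdR largely prevents viable progeny. This can change which tissues supply the protein, but the stated equality of proteasome per milligram already covers the adults themselves. Only substantial contamination with larvae or bacteria would shift the result, and settling and washing the adults should leave little of either. Both groups then enter the same buffer, where ATP and magnesium preserve 26S complexes, so extraction losses should be similar.

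FUdR could also travel into the lysate and act on the enzyme directly. However, washing removes the external drug, and lysis and assay dilution should reduce the internal pool to roughly low micromolar levels or less. It would have to be a potent proteasome modulator to matter. It is a nucleoside analogue with neither a peptide recognition element nor a typical proteasome-reactive group, and it absorbs well below the excitation wavelengths of the usual coumarin substrates. Direct interference is therefore unlikely.

Finally, some peptide may be cleaved by other proteases. Bortezomib at 20 nM may also leave some proteasome activity in a concentrated lysate, so its residual slope is not necessarily pure background. That affects the absolute activity assigned to the proteasome, but should affect both groups alike. A micromolar control would define the background more firmly.

The FUdR and untreated traces should therefore rise approximately linearly with the same initial slope, overlapping within replicate variation after baseline subtraction. Both bortezomib traces should be much flatter and similar to each other, giving a treated-to-untreated activity ratio close to one.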